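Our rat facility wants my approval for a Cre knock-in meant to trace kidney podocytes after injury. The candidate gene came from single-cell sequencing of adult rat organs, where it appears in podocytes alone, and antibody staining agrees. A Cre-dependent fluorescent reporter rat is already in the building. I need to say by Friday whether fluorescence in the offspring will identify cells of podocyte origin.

I cannot tell from adult tissue, because Cre also records expression in a cell's ancestors. Mouse Tnfrsf17 is my warning: it is confined to antibody-secreting cells in adults but transcribed briefly at the 4- to 8-cell stages, and its constitutive Cre labels the entire body. Even a clean direct reporter in adults misses that history. I will inspect our candidate at each available rat stage, from oocyte through early post-implantation, without pooling. Early transcripts would not prove recombination, but would steer me toward adult-induced CreERT2. Either design needs a reporter cross before expansion.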